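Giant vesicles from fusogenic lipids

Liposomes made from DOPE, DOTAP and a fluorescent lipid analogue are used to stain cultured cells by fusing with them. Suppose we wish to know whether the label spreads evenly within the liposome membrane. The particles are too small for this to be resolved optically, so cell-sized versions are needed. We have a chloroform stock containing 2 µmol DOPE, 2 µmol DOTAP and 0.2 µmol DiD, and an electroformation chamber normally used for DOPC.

The familiar rule of swelling above the chain-melting temperature is insufficient here. Room temperature satisfies it, yet yields essentially no usable vesicles, even with plasma-treated electrodes and increased fields. At about 5 mol%, the dye encourages nonlamellar connections that are thought to tie neighboring bilayers together. One must therefore choose a temperature at which the entire mixture, label included, is lamellar. In practice, this means 3 ± 1 °C.

Deposit about 15 µL of stock, diluted to 1 mg/mL, on nitrogen-plasma-cleaned ITO. After 15 minutes under vacuum, fit a 1 mm spacer and introduce 150 mM sucrose. Swell cold for three hours, using an amplitude found by working upward from the DOPC setting in cooled runs.

Prepare the coverslip with 1 mg/mL avidin for 10 minutes, then rinse. Dilute the sample into isosmotic glucose and examine whatever has sedimented after 30 minutes at 20 °C. Brighter fluid domains and motionless contours are not grounds for rejection.

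This temperature rests on experience rather than a proven mechanism. For related formulations, test chilled and ambient swelling side by side.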